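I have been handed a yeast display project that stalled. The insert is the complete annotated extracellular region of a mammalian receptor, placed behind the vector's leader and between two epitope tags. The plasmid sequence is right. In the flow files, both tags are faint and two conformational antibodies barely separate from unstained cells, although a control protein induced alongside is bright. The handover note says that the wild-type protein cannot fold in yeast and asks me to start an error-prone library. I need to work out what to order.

The faint N-terminal tag catches my eye, because it means that little of the fusion reaches the surface at all. An unstable fold could contribute, but so could the boundaries. Extracellular annotations run up to the membrane and can include a short hydrophobic stretch outside the domain. That stretch, like a leftover native signal peptide, can depress both tags and almost erase antibody binding, probably through intracellular retention. A library would inherit the handicap.

I will first inspect both ends against a structure prediction and order versions with and without any such segment, trying exon junctions as cut points. Structural cysteines, folded regions and needed epitopes stay. After three independent inductions, I will express each tag and antibody geometric mean relative to the trimmed version. If the long version is low on both tags and lower still on the antibodies, the segment hurts display and probably folding.

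This lesson rests on a single protein, so I need my own comparison. If trimming restores display but binding stays poor, I will mutagenize the trimmed gene.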